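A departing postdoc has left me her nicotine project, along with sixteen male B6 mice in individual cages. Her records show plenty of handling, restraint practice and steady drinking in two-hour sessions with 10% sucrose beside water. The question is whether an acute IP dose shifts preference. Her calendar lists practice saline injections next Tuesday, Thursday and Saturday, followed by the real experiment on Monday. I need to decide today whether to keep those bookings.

I like the practice injections, but the gaps bother me. An unfamiliar injection can send a mouse to the water bottle while its sucrose drinking stays put, and on alternate days that can keep happening. The days between would look reassuringly normal. Since preference is sucrose divided by total intake, I could enter the nicotine test with a score already pulled down by water.

I'll rebook for a fortnight. After three uninjected sessions, with each bottle corrected for empty-cage drip, I'll inject saline just before every session, daily, until nicotine day.

The column to watch is water after injection. Once it and preference have sat within the uninjected ranges for three days straight, I'll call those days baseline. Otherwise the saline continues. That cutoff is a judgment call and the support for daily spacing is slim, so I'll trust my plots over the calendar.

Eight mice will stay on saline for the test, and I'll read both volumes first. Extra water in both groups would mean more habituation and another attempt.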